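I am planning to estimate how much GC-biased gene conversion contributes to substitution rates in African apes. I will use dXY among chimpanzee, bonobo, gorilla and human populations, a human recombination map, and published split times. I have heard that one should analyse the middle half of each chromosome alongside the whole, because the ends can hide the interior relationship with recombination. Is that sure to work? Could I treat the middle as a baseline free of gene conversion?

Yes, trimming does expose a hidden relationship on at least one great ape chromosome. Across its full length, the covariance of dXY with recombination is positive and grows with split time. Across its middle half, it is negative and declines. The ends have both more recombination and faster divergence, so the overall figure gives the wrong sign for the interior.

That outcome isn't guaranteed for other chromosomes, cutoffs or species, and laboratories have not all reached the same answer. Nor can you assume that the middle is free of gene conversion, since recombination still occurs there. Test for the reversal as follows.

1. Divide each chromosome into 1 Mb windows, recording recombination rate r and each pair's dXY, d.
2. For each pair, calculate Σ(d − mean d)(r − mean r)/(n − 1) over all n windows.
3. Remove a quarter of the length from each end and recalculate, using the remaining windows' own means and count. This is the essential comparison, though it costs half your windows.
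4. Plot both sets of covariances against split time and fit their slopes. Don't rely only on correlations, which are noisier for young pairs.
5. Resample contiguous genomic blocks with replacement and refit to obtain both intervals. Give every pair the same draw. A few odd windows can drive a trend, and pairs share both windows and branches.
6. Repeat with 20% and 30% removed from each end.
7. Run the same analysis for exon density. On the chromosome described above, its covariance with divergence falls either way, more linearly after trimming.
8. Declare a reversal only when the whole-chromosome interval is above zero and the interior interval stays below it. Call an interval containing zero inconclusive.

Publish the slopes together without crediting a negative one to selection on sign alone. For your gene conversion estimate, analyse AT-to-GC and GC-to-AT changes separately, and allow for conversion in the interior as well as the ends.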